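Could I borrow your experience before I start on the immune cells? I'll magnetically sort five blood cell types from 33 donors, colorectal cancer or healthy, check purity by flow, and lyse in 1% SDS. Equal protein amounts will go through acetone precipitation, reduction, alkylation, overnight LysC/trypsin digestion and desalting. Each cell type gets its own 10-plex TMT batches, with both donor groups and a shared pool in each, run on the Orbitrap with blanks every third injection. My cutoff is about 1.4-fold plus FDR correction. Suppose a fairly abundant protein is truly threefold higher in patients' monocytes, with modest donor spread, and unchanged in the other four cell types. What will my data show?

You should see that protein clearly raised in patients' monocytes, passing both cutoffs, with ratios near one in the other four cell types. It may read roughly two- to 2.5-fold, since co-isolated peptides compress TMT ratios, or nearer three with MS3.

Could preparation variability or instrument drift blur that? Patients and controls within a plex are measured in the same spectra, so drift affects them together, and your pool links the batches. Handling before mixing does vary by sample, but perhaps by 10 to 20% after normalisation, with no reason to favour either group. Across 33 donors, that is far too little to hide a threefold change in an abundant protein.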